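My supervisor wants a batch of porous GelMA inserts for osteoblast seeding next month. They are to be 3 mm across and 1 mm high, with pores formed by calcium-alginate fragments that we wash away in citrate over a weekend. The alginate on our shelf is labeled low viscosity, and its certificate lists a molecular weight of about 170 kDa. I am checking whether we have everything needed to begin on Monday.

The figure that matters is 170 kDa. Despite the reassuring label, those are long chains, probably too long to slip readily through cured GelMA. Citrate will liquefy the fragments, but I should expect polymer to remain inside when the weekend ends. At about a tenth of that length, it has a good chance of escaping.

So Monday is for starting a covered flask of 20 mg/mL alginate in water, stirred at 80 °C until Thursday, to reach approximately 16 kDa. I must order 3.5 kDa dialysis tubing, as our 12–14 kDa roll might lose the product. Once dialyzed and freeze-dried, this becomes my fragment stock. The cell-free inserts can then spend their 48 hours in 55 mM sodium citrate in PBS at 37 °C before rinsing.

I also need fluorescein-labeled alginate, because other groups have had uneven success. I will prepare test inserts from shortened and original material and view the middle of each before and after the soak. Lost fluorescence would support removal, although traces could remain.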